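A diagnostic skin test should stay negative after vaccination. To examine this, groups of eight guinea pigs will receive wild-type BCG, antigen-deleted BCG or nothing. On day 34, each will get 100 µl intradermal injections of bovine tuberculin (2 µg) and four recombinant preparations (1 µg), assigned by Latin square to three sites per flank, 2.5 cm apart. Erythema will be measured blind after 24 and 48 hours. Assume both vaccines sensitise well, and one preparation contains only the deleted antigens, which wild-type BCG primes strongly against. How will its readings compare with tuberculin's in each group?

Tuberculin testing was standardised in sensitised guinea pigs, so the animal, the interval of about five weeks and the readings at 24 and 48 hours all suit the method. It relies on primed T cells recognising locally retained antigen, and on the injection causing little inflammation by itself. The question is whether a defined recombinant preparation shares those properties.

Tuberculin contains many proteins, whereas the preparation offers few epitopes and might give a weaker reaction. However, strong priming is stipulated, and 1 µg of a few proteins generally supplies more of each than 2 µg of a crude mixture. A clear response is therefore expected, although its diameter need not match tuberculin's.

Recombinant proteins can also carry endotoxin or share epitopes with proteins retained by the deleted strain. Either would have to produce several millimetres of lasting erythema to blur the distinction. This is unlikely with a properly purified microgram dose, and nothing given suggests substantial cross-reactivity. Irritation would also show in the unvaccinated animals.

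In the wild-type BCG group, both tuberculin and the preparation should therefore give clear positive reactions, plausibly of similar order. In the deleted-BCG group, tuberculin should remain about as positive, because most of its antigens are still made, while the preparation should read at or near zero. Unvaccinated animals should be negative to both. The preparation thus stays negative after the deleted vaccine only, with the positive tuberculin site confirming that those animals were sensitised.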